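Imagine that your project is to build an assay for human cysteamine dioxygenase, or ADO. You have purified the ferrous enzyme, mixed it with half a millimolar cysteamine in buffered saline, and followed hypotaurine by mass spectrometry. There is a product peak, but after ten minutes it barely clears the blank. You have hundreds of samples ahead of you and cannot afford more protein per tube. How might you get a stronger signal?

Look at the solvent. You would expect a thick solution to slow an enzyme, yet mouse ADO is about seven times more efficient in 55% glycerol than in ordinary buffer. Cysteamine can hold the iron by its thiolate alone, or by its thiolate and amine together, and glycerol apparently encourages the second, productive grip. The evidence is limited, the mechanism is inferred, and your enzyme is human, so you must find out whether it responds.

Set up three conditions, with 0, 40 and 55% glycerol by volume. Per milliliter, that means 0, 500 or 688 µL of an 80% stock, less whatever your protein brings along. Notice how much that is. A token splash achieves little, although we cannot say what happens beyond 55%. Give each tube 40 µL of 0.5 M HEPES, pH 8, and 50 µL of 1 M NaCl, then water, saving space for the reactants.

Could you use any thickener? No, because this effect is specific. Sucrose, PEG-200 and serum albumin all inhibit the mouse enzyme. Even a reductant or chelator needs checking first.

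Now mix well, let the tubes equilibrate with air at 25 °C, and keep them gently aerated, since viscous liquid takes up oxygen slowly. Enzyme goes in next and fresh cysteamine last. Choose sampling times from v = kcat[E][S]/(KM + [S]), where E means ferrous enzyme. Far below KM, half the substrate is gone at 0.693/((kcat/KM)[E]). If your protein behaves like the mouse one, 1 µM takes twenty-odd minutes in 55% glycerol, so sample within the first few.

Subtract an enzyme-free blank for each condition and compare initial rates of hypotaurine formation. Glycerol changes ionization, so dilute before injection and make three matching calibration curves. Then adopt whichever condition works best, and hold it constant across all your samples.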